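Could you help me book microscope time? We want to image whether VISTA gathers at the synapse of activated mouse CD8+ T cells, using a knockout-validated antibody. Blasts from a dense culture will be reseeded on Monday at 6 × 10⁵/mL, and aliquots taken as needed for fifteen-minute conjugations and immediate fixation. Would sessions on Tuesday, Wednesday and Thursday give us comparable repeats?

Antibody specificity is what most imagers would query, but your knockout validation covers that.

Notice instead that every session draws on a stock left waiting in new conditions. A living stock can change while it waits, and if it does so before the first sample, all the repeats will agree and all will mislead. Yours would show synapses with little VISTA, suggesting that it isn't recruited or that activation has cleared it.

The real culprit would be Monday's dilution. Below about 3 × 10⁶/mL, these cells lose surface VISTA inside 24 hours, for reasons still unknown. Dense cultures keep it for at least 72.

Book those days, but hold the stock at 3 × 10⁶ live cells/mL or above in 96-well plates, refreshing part of the medium without adding volume. Dilute each aliquot only as its conjugation begins, and confirm VISTA on the stock by flow cytometry before each session.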